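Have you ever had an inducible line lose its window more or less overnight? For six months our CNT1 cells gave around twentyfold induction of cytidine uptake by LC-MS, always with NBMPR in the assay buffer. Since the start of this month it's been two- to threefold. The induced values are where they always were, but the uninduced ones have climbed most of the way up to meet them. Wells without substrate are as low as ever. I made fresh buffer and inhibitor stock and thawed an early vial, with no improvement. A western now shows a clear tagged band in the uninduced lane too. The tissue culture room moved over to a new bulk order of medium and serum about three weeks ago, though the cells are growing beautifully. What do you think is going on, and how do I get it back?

The new serum almost certainly contains tetracycline or a related antibiotic, assuming yours is a tetracycline-inducible line. Traces can switch on expression without affecting growth. The timing fits, the western shows real expression without inducer, and an early vial would behave the same way in the same medium.

To confirm it, split one culture into the following conditions, each with and without doxycycline:

- Use the new medium with the new serum as your reference.
- Use the new medium with the old serum, or a lot tested as tetracycline-free. Recovery here identifies the serum.
- Use the old medium, or a separately sourced bottle, with the good serum. Recovery only here points to the new medium or a supplement.

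Allow about a week and two passages before repeating the western and uptake assay, because existing transporter has to turn over or be diluted out. A fading band after three or four days is encouraging. Thawing another early vial straight into good serum gives you the cleanest restart.

If the band persists in all three, consider doxycycline carryover in a shared bottle and replace every supplement. Loss of the repressor is much less likely given the early vial result, but check that its selection antibiotic, usually blasticidin in T-REx cells, wasn't omitted in the changeover. Recloning is the last resort, and only worthwhile if early cells stay leaky in proven medium.

For the lasting fix, buy tetracycline-tested serum, try a sample on your own cells, and reserve enough of that lot for a year. Ordinary serum can be fine for months and then fail with a new lot, and heat inactivation is not a reliable remedy. Keep the uninduced band and uptake ratio as your acceptance test for future lots.

Flag the past three weeks' experiments, since subtracting those uninduced values will underestimate CNT1 activity, and warn anyone else in the room who uses tetracycline-controlled lines.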